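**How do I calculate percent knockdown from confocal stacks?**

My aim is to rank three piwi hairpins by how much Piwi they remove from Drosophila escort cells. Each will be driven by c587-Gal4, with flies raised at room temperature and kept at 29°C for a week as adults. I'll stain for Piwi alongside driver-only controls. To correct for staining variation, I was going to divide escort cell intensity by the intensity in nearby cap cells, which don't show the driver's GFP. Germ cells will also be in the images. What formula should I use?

**Best answer:** These images come from two separate processes: Gal4 makes GFP, and it also makes a hairpin that removes Piwi. Their visible effects do not coincide. In fly germaria on your schedule, c587-driven piwi RNAi makes Piwi essentially undetectable in cap cells as well as escort cells. Your ratio would divide one near-background value by another, and a strong hairpin could look weak.

For each hairpin, first map Piwi loss before and after warming. Distinguish cap from escort cells by position and shape, using the PZ1444 marker to find them. Stain and image controls in parallel, check that their signal is clearly above background, and compare matching cell types.

Then calculate percent knockdown as 100 × (1 − K/C), where K and C are the mean background-subtracted intensities of that cell type in knockdown and control ovaries.

Germ cells keep their Piwi under this knockdown, so use them if you want an internal reference. Rank the hairpins by their escort cell values, and report cap cell depletion alongside.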